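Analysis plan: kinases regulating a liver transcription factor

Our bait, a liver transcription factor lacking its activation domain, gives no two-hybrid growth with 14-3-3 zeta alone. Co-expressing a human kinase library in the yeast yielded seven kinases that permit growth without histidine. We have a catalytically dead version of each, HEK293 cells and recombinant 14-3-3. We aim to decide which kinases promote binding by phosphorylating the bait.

Eligibility. Hits will be retested with dead-kinase and empty-prey controls, and only irreproducible or prey-independent hits excluded. Growth with a dead mutant will be recorded as "activity not required in yeast; phosphorylation undetermined". Because 14-3-3 binds many kinases, a hit could bridge bait and prey well enough to give full growth while also phosphorylating the bait.

Primary comparison. Every eligible kinase will be tested in HEK293 cells against its dead mutant and empty vector, with comparable expression confirmed. We will measure phosphoprotein stain divided by total protein for immunoprecipitated bait, and bait captured by immobilized 14-3-3 divided by input.

Decision rule. A kinase advances if its active form raises both ratios above both controls beyond replicate variation, regardless of its dead mutant's growth. Negatives will read "not detected", since staining can miss a single site.

Follow-up. Active and dead forms will be titrated in a transcriptional reporter assay, starting with candidates that needed activity in yeast and do not co-immunoprecipitate with 14-3-3. We will make no claims about sites, direct phosphorylation or endogenous function.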